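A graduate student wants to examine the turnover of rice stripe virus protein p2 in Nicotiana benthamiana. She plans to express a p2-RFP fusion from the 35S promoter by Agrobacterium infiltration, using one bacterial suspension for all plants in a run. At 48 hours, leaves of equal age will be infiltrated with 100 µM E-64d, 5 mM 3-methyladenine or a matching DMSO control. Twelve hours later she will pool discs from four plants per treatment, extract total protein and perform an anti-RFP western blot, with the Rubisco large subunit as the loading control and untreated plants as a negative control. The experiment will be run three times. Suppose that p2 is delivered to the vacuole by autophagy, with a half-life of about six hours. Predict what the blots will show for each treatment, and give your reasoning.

The blot detects RFP, and there is no RFP-only control, so one might ask whether the inhibitors could raise the signal through the tag or through expression generally. Neither is likely to matter much here. RFP is long-lived, so protecting it for twelve hours would add little, whereas the fusion turns over in about six hours. The drugs are also added at 48 hours, when T-DNA transfer has largely occurred and expression is established, and neither is expected to activate the 35S promoter appreciably. All treatments share the same inoculum and infiltration handling.

Both inhibitors should therefore give a stronger full-length p2-RFP band than DMSO. 3-Methyladenine inhibits the PI3 kinase needed for autophagosome formation, leaving the fusion outside the vacuole. E-64d inhibits vacuolar cysteine proteases, so the fusion is delivered but broken down more slowly.

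The size of the increase can be estimated. A six-hour half-life corresponds to a rate constant of about 0.116 per hour. Starting near steady state, with constant synthesis, a complete twelve-hour block gives 1 + (0.116 × 12), or about 2.4 times the control level. Inhibition will be partial, so roughly 1.5- to 2-fold is realistic.

Across the three runs, expect a modest fusion band with DMSO, stronger bands with E-64d and 3-methyladenine, no specific band in untreated plants, and similar Rubisco throughout. A free RFP band near 27 kDa may also appear, because the tag resists vacuolar digestion.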